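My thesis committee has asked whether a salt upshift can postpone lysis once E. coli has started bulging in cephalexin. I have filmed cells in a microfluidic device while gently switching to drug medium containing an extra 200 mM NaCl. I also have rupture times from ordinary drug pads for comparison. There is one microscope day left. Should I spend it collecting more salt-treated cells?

Spend it on a mock switch, keeping the device, flow rate and cephalexin unchanged but adding no salt. Make that your reference. Perfusion itself can prolong lifetimes relative to pads, since bulges it dislodges stop enlarging and can remain intact.

Then revisit both sets of device movies, counting visible separation or independent motion as a distinct outcome, detachment. Show your committee its frequency in each condition, alongside lifetimes with those bulges retained and removed. How much delay detachment explains remains uncertain, so look for growth that levels off after separation in your longest tracks.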